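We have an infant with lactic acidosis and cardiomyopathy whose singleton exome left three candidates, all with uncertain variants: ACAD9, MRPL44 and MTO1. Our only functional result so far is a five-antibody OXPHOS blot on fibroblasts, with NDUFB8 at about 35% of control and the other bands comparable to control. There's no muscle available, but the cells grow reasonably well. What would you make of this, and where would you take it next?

I would keep all three open, because this blot can't establish that complex I alone is affected. ACAD9 encodes a complex I assembly factor and fits well, while MRPL44 and MTO1 affect mitochondrial translation, so I would expect complex IV to suffer too. However, the usual cocktail represents complex IV by COXII alone, which can stay normal in fibroblasts with a mitoribosomal defect despite real complex IV deficiency. That band shouldn't count against MRPL44, and fibroblasts can understate MTO1 defects too.

I would ask the metabolic team now about a riboflavin trial, since many patients with ACAD9 deficiency respond and the risk is low. Send parental samples at the same time. All three conditions are recessive, so phasing may eliminate a candidate cheaply.

Next, measure complex I, II and IV activities against citrate synthase, ideally in mitochondria-enriched fractions with three passage-matched controls. Blot for nuclear-encoded COX4, which can fall when COXII doesn't, using a separate membrane because it runs near NDUFB8. Also blot for ACAD9, its partners ECSIT and NDUFAF1, and for MRPL44 and MTO1. Isolated complex I deficiency with reduced ACAD9 would be persuasive, although missense variants can leave protein levels normal. Blue native PAGE will show whether assembled complex I is reduced. Keep the medium consistent and unsupplemented, because extra riboflavin could soften the phenotype.

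If complex IV activity or COX4 is also low, move to pulse labelling of mitochondrial translation products. Reduced MRPL44 and 16S rRNA would favour MRPL44, whereas impaired translation with preserved ribosomal subunits would favour MTO1. Labelling can look nearly normal in either, so a negative result carries limited weight.

The deciding experiment is lentiviral rescue with wild-type cDNA, starting with whichever gene those results favour. Include empty vector and transduced control cells, and allow about two weeks before measuring NDUFB8, COX4 and the affected activities. Rescue establishes the gene, while failure of the patient's variants to rescue at comparable expression supports their reclassification. Freeze early passages first, since selection can exhaust primary cells.

If none of the candidates holds up, go to trio genome sequencing with mtDNA analysis and fibroblast RNA sequencing.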